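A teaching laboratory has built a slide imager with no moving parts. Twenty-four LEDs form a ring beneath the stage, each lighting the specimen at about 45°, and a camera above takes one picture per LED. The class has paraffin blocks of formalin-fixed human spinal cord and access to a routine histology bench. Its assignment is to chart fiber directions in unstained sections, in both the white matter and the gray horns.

This instrument performs computational scattered light imaging, and its sections should be scanned while still in paraffin. Scattering depends on refractive index differences within the specimen, whether the lamp rotates or LEDs switch in turn. Routine xylene dewaxing leaves tissue almost transparent. White matter stays measurable, but orientations in the horns sink into noise, and staining restores only some of them.

Cut 5 µm sections, dry them below the wax's melting point, and clean the bare glass. Use no solvents or solvent-based mountants. Set one exposure for all LEDs on the waxed section, since settings for stained slides may saturate the camera.

Divide each picture by a blurred, normalized diffuser image taken with the same LED. At each pixel, find intensity peaks φ₁ and φ₂ roughly 180° apart. The in-plane orientation is (φ₁ + φ₂)/2, modulo 180°. Before any staining, confirm that the horns show clear peak pairs and coherent directions that recur in adjacent sections.

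Wax probably increases contrast around fine fibers, but the evidence is limited and largely qualitative. Students can check the benefit by dewaxing a spare section and rescanning it.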